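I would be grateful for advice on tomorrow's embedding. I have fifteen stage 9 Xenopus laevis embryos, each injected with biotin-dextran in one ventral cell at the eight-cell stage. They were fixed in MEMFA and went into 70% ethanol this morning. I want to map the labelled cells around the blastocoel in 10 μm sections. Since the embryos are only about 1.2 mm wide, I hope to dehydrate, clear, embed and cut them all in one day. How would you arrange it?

At stage 9 your embryos are still full of yolk, which argues for longer clearing despite their size and xylene's reputation for brittleness. A quick bath may leave alcohol that blocks wax. Tomorrow afternoon, give them an hour each in absolute ethanol and isopropanol, then **12–16 hours in pure xylene overnight**. Next morning, infiltrate with paraffin at 65°C for one hour and embed. Your label will remain detectable. Better sectioning is only one laboratory's observation, so try spares first, and if the yolk crumbles, suspect incomplete processing before shortening the xylene.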